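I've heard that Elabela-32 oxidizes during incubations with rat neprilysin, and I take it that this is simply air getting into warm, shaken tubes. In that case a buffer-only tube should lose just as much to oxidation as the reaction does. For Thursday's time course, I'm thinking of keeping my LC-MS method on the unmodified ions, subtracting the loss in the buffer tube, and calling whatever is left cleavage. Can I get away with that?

Oxidized Elabela is still full length and still measurable, with its ions moved up by 16/z per oxygen at charge z. I can therefore count it directly in the reaction, whatever produces it.

My shortcut needs the oxidation to be independent of the enzyme, and that hasn't been established. Air might be responsible, but so might something in the enzyme preparation, which my buffer tube would lack. With the oxidized share able to approach half in two hours, I could mislabel a large loss as cleavage.

To justify subtraction, I'd have to incubate tubes with and without enzyme side by side and scan both promptly. Equal rises in oxidation would permit it, while unequal rises would rule it out.

It is simpler to find the oxidized ions in early and late full scans and add them to the method. Provided the forms give comparable signal per mole, their combined area tracks uncut peptide. On Thursday I'll sum them in every aliquot, normalize to internal standard and time zero, and claim cleavage only if that total drops as fragments grow.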